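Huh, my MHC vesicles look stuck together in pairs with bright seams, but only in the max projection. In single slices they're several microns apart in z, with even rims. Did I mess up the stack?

No, your stack sounds fine. A max projection keeps the brightest pixel at each xy position and discards depth, so vesicles at different heights can appear joined, with their overlapping rims looking like a seam. A gap of several microns and even rims in the slices mean those pairs aren't touching.

To confirm, open an xz or yz view through one seam (Image, Stacks, Orthogonal Views in Fiji) and look for the dark gap. A real adhesion usually has a flattened shared face that is visible in individual slices.

Score contacts and measure intensity in those slices, and keep projections for overviews. If both vesicles are labeled, remember that two touching membranes give about twice the rim signal without any MHC enrichment.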